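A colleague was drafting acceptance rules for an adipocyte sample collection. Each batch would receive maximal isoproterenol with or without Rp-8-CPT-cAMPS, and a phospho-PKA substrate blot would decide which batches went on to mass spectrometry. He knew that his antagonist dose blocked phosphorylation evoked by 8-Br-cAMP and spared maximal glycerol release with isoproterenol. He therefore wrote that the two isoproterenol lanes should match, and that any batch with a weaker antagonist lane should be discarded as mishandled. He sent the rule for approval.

This rule could discard the batches in which the antagonist worked and keep those in which it failed. Glycerol release may stay maximal with only part of the cell's PKA active, whereas the blot sums many substrates and pools that need not share that reserve. Since the antagonist blocks the analog, the starting expectation for a good batch is a partial loss of isoproterenol-evoked bands.

Rebuild the rule as follows.

1. Collect matched isoproterenol curves for cAMP, phosphorylation and glycerol release, and judge the reserve of each readout separately.

2. Choose an 8-Br-cAMP dose giving phosphorylation similar to that with isoproterenol. For each stimulus, normalize to loading and calculate inhibition as 1 − (increase over basal with antagonist)/(increase over basal without it). Set the acceptance range from independent repeats of this measurement. This step matters most, because it bases a blot criterion on blot data.

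3. Confirm PKA dependence with H89, which competes with ATP and may rank the two stimuli differently. It also inhibits other kinases, so include the inhibitor peptide PKI and an inactive control, verifying delivery by blot.

4. Measure full glycerol curves with and without antagonist. Report the maximum and ΔpEC50, control minus inhibited. The fold shift is 10^ΔpEC50, and a shift of a few fold could be invisible at his saturating dose.

5. If the project needs to explain why lipolysis survives, inhibit adenylyl cyclase at submaximal isoproterenol. With well-mixed cAMP roughly proportional to dose, leaving a fraction f of synthesis should shift the curve by 1/f. No shift suggests local saturation. To check for resistant cyclase, confirm that cAMP and phosphorylation fall, and test whether a receptor making less cAMP is more vulnerable.

The expectation of partial loss rests on limited evidence from smooth muscle, so he should establish the adipocyte range before rejecting any batch.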